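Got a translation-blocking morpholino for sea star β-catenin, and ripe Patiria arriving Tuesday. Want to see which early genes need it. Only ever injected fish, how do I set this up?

I'd inject immature oocytes, then mature and fertilize them, using the first batch to find a dose. Unlike fish eggs, they stay arrested until you add hormone, so there's no rush. It also gets the block in early, which matters because morpholinos spare protein already made.

1. Before Tuesday, get 1-methyladenine, fluorescent dextran, a control morpholino and filtered seawater at about 15°C. Check that your morpholino matches your Patiria species.

2. Take gonad through a small cut at the base of an arm. Keep testis undiluted at 4°C, tease the ovary apart, and choose large oocytes with a clear germinal vesicle. Brief calcium-free seawater washes remove follicle cells.

3. Heat the morpholino at 65°C for 5 to 10 minutes. Try 200, 400 and 800 µM in the needle with dextran, spinning before loading.

4. Your fish rig should work with finer needles, about 1 µm at the tip. Hold oocytes in a shallow groove or coverslip chamber and inject roughly 1% of their volume, about 30 pL, into the cytoplasm. Practise with dextran first.

5. Let them recover for a few hours or overnight, then add 1 to 10 µM 1-methyladenine. Fertilize with very dilute sperm after germinal vesicle breakdown, usually within an hour, then wash and keep the evenly fluorescent embryos. Test maturation and fertilization on spare oocytes before injecting a female's batch.

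6. Score at about two days, expecting failed gastrulation and loss of endomesoderm. Choose the lowest dose that does this while matched control injections develop normally.

7. Collect about 50 to 100 embryos per sample for qPCR at early and hatched blastula, from three females. Start with wnt8, blimp1, foxa, bra and gatae, plus foxq2, which should expand. Use RNA-seq if you want an open search.

If injected oocytes mature poorly, you can inject zygotes, but treat unchanged genes as inconclusive. In the urchin Paracentrotus, β-catenin made just after fertilization is enough to switch on some genes that need it, even when gastrulation fails. Patiria may differ, so retest those genes with injection before fertilization.

If knockdown is weak, maternal protein may be responsible, so hold oocytes longer before maturation or inject cadherin intracellular domain mRNA, which sequesters β-catenin and also independently checks your hits.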